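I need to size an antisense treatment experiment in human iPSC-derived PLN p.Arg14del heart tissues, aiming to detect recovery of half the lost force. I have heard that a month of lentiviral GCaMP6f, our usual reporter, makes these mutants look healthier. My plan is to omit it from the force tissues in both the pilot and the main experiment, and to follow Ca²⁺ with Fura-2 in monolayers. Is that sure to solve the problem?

For force, yes: a tissue that never expresses the sensor cannot be rescued by it. GCaMP6f does strengthen these mutants relative to empty virus, so keeping it would mean sizing your experiment around a partly treated disease.

The size of your deficit still needs measuring. Sensor-free mutants should give roughly half of control force, but that expectation comes from one genetic background. Run the pilot across independent batches, starting with eight tissues per group per batch, on one rig with age, pacing and bath Ca²⁺ matched. Set your target gain to 0.5 × (mean control force − mean mutant force), and use the pilot's tissue and batch variability in the power calculation.

Fura-2 carries no such assurance. Brief loading is a workable cross-check, but the dye also buffers Ca²⁺ and is not necessarily less biased. Keep a separate GCaMP set of both genotypes, and describe its transients as those of sensor-expressing tissue.

Go ahead, and calculate the sample size from the untransduced pilot.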